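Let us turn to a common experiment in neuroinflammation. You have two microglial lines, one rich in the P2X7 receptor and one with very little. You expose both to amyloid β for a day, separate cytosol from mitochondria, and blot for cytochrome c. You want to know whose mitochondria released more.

Most of you would look at the cytosol. But think of a sink: the water level depends on the drain as well as the tap. Microglia seem to drain cytochrome c away in microvesicles, and loading appears to depend on P2X7. Your difference can shrink or even reverse. Expressing cytosol as a share of the cellular total still misses whatever left.

So measure at the source. Divide mitochondrial cytochrome c by a marker that treatment leaves alone, such as VDAC, and call that m. Percentage loss is 100 × (1 − m_treated/m_untreated), using each line's own control. Subtract one line's loss from the other's, and give a confidence interval across independent experiments.

Then inspect the drain, however low your LDH readings are. Spin the medium at 800 × g, return those cells to your harvest, and collect vesicles at 10,000 × g. Blot them, because the evidence for export is still narrow. If cytosolic and vesicular gains fall short of the loss at equal cell equivalents, test the remaining medium and report net depletion.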